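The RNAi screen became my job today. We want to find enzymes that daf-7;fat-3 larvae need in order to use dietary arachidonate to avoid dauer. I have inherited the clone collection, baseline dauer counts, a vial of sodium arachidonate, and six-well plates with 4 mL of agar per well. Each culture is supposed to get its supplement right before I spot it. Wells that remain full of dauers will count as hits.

Without a working rescue, every well will look like a hit. In buffer, this salt becomes the same species as free arachidonic acid, which can fail when added at seeding. The salt's failure is only an inference, but methyl arachidonate does rescue, so I am switching to it. Each well's bacteria will get 2 µL of 100 mM ester in ethanol immediately before spotting, giving 50 µM over the agar. First I will compare ester, salt and matched solvent on empty-vector bacteria, and I will screen only once rescue is clear.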